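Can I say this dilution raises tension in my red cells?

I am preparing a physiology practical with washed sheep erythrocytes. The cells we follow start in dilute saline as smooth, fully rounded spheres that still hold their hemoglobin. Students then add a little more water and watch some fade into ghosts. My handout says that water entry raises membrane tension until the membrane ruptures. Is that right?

Yes. That reasoning becomes unsafe when cells have surface to spare, as with ruffled leukocytes, which can swell considerably without a detectable tension increase. Reports on those cells vary, so you would check by pulling tethers.

Your erythrocytes start as smooth spheres, however. They have no folds to open and cannot gain volume by rounding further. Any extra water stretches the membrane, tension climbs steeply, and a few percent of area expansion is enough to rupture it. Keep the explanation and run the practical as written.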